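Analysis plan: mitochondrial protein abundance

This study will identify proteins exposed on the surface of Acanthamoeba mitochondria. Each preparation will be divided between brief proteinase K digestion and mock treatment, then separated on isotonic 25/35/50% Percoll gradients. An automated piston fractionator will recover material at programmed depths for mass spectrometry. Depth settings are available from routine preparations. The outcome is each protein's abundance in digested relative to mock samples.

Ordinarily, both arms would be compared at one depth, but this could mistake relocation of whole mitochondria for protein cleavage. Digested mitochondria can band intact at 35%/50% instead of 25%/35%, probably after shedding attached buoyant membranes.

We will therefore program separate collection of both interfaces from every tube. Because the shift is documented in only one strain, a matrix marker will locate each arm's peak. Abundances will be compared between those peaks and normalized to matrix proteins, after checking contaminant markers and intermembrane-space protection. Greater depth alone will not justify excluding a fraction.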